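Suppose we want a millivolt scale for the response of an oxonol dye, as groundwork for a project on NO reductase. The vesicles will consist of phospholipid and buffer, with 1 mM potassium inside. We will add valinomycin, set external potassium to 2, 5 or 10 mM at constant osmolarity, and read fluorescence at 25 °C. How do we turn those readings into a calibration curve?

Each reading reflects a voltage set by potassium equilibrating across a selectively permeable membrane. Valinomycin carries potassium inward until the electrical work opposing entry balances the concentration difference. Thus FΔψ = RT ln([K outside]/[K inside]), where Δψ is the inside potential relative to the outside, F is the Faraday constant, R is the gas constant and T is absolute temperature.

At 25 °C this becomes Δψ ≈ 59 mV × log10([K outside]/[K inside]). Taking internal potassium as approximately constant gives about +18, +41 and +59 mV.

An extra assumption would enter if we were dividing enzyme rates with and without valinomycin, namely that it changes only the gradient. That calls for a check on solubilised enzyme, because limited evidence shows it slowing one quinol-dependent NO reductase in detergent, though inhibition in liposomes is not established.

These vesicles, however, contain only lipid and buffer. No catalytic rate appears in the derivation, and there is no enzyme to inhibit. We therefore use valinomycin as planned and plot the fluorescence change against the calculated voltage.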